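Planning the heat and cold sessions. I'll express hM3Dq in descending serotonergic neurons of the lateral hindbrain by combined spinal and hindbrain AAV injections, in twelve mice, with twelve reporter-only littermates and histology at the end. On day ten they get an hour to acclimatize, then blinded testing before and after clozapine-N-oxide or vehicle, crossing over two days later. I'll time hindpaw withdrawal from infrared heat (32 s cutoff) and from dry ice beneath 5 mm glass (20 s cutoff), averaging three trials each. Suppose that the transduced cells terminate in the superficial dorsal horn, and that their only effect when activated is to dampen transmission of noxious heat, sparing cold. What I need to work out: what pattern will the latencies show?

Let's draw four boxes, hM3Dq and reporter-only, each with CNO or vehicle. Only hM3Dq plus CNO activates the neurons, so that is where we look for a change from baseline.

Could we mistake slow movement for reduced pain? Both readouts need a paw withdrawal, so motor impairment would have to delay that by a second or more to mislead us. But we've supposed that activation only dampens heat transmission, which excludes that route, and general sluggishness should lengthen cold latencies too. CNO could also cause sedation through conversion to clozapine, but that is usually slight at ordinary doses, and our reporter mice would reveal it.

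Next we check the cutoffs. With typical settings giving baselines of roughly ten seconds, 32 and 20 seconds leave room for increases, so a flat cold result is meaningful.

So we expect longer heat latencies after CNO in hM3Dq mice, with some possibly reaching cutoff, and essentially no change after vehicle or in reporter mice. Cold latencies stay near baseline in all four boxes. The heat effect should wash out within two days and follow CNO in either order, giving us a group-by-drug-by-time interaction for heat alone.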